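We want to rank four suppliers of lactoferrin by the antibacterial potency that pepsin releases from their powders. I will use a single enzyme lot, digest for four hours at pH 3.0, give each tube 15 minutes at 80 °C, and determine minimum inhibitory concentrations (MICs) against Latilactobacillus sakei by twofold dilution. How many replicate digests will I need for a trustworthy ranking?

Most people would ask about variation between pepsin lots, but I will only be using one.

Before counting tubes, I notice that every sample gets the same harsh temperature on its way to a functional test. That can strip out sensitive activities without any visible sign, and replicates will agree because all have suffered alike. I remember that endosomes, the cell's uptake vesicles, can be spread into membranes for watching viruses fuse. After freezing, possibly because they assemble badly, those membranes can still bind virus but no longer support fusion.

Here the exposure is the heating, and agreement among tubes would reassure me as falsely as that binding does. I would underestimate potency and might rank the suppliers on whatever happens to survive. I cannot assume that all four lose equally.

Stopping pepsin with heat can make a lactoferrin digest about twentyfold weaker against this species than stopping it at pH 8.0. Lactoferricin's heat tolerance is no guarantee, since other fragments may do most of the work. I will therefore stop every digest by slowly adding 1 M NaOH to a stable pH of 8.0, and include a salt-matched enzyme blank. I will begin with three independent digests per supplier, treat a single twofold difference as noise, and let the spread of those unheated MICs set the final number.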